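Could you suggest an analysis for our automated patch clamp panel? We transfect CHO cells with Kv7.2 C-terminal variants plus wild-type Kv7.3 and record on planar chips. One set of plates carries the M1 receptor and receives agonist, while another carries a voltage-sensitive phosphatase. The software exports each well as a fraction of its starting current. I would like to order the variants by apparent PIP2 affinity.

The customary ranking puts the least inhibited variants at the high-affinity end, but it can come out backward. A variant may withstand both treatments while needing more PIP2 than wild type, possibly because it exchanges the lipid slowly.

Export the raw currents and capacitances, since scaling to baseline erases the best clue. Then run every construct with and without the lipid kinase PIP5K, holding channel DNA and subunit ratio fixed. At a saturating voltage, calculate F = mean pA/pF with kinase / mean pA/pF without it. Bootstrap the differences in F and leave unresolved variants tied.

A variant that starts low, has normal surface expression and climbs to the level of kinase-treated wild type probably needs more PIP2, whatever your existing plates show. Set incompletely rescued variants aside, because they may have other defects. Give phosphatase decay and recovery half-times their own columns as kinetic properties.

This reversal is documented for very few mutants, and rescue cannot distinguish binding from gating. Check your leading hits manually with diC8-PIP2 concentration-response curves in excised patches.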